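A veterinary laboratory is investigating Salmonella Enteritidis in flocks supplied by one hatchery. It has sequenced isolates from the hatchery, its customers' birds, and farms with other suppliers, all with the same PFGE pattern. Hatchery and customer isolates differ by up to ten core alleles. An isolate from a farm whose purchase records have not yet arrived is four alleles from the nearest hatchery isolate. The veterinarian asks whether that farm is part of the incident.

Question 1. Does a distance of four alleles establish membership?

No. A widespread lineage can put an unrelated isolate nearer to some members than they are to each other. A threshold would accept it. So might UPGMA, which assumes equal rates of change and joins the closest groups first.

Question 2. How should the laboratory place the isolate?

It should add an outgroup, combine assembly-based and assembly-free allele calls, and ignore missing loci pairwise. Assembly-free calls alone may lose the few informative loci. It should then build a neighbor-joining tree, which permits unequal rates, and root it on the outgroup. The farm provisionally belongs if its isolate lies within the hatchery and customer clade.

Question 3. What makes that placement trustworthy?

Whole-genome MLST or SNPs must confirm it, and the purchase records should agree. Support for this approach is limited and comes from Listeria, so the laboratory should verify that known unrelated Salmonella isolates fall outside the clade, list the separating variants, and inspect reads wherever the analyses conflict.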